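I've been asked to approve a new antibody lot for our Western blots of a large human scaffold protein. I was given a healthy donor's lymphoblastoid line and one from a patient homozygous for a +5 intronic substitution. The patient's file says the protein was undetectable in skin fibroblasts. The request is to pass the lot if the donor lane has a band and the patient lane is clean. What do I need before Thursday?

I need a better negative, or I could fail a good antibody. The file describes fibroblasts, and I have B cells. A +5 change spares every exon and both critical donor bases, so these cells may splice some message correctly. Mouse GCN2 sets a precedent: Atchoum fibroblasts make it despite the allele's reputation as a macrophage null. I'll expect a patient band until I've shown otherwise.

I'll obtain a validated deletion in lymphoblastoid cells and load it beside the donor and patient on one gel. If only the deletion lacks the band, the antibody is specific and the patient cells retain protein. If all three have it, I'll suspect cross-reactivity. Dividing the patient's loading-normalized signal by the donor's will estimate how much remains.

I should also look up the epitope. An in-frame skip could preserve it while costing just 0.11 kDa per codon, so normal migration won't prove normal protein.

The patient line may turn out blank after all. Only then will I list it as a negative for this antibody.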